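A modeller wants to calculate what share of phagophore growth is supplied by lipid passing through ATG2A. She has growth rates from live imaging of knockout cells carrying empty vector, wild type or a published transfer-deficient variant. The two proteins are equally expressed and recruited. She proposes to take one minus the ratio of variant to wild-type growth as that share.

Write growth, simplistically, as G = N(t + s), where N counts tethered contacts, t is transfer per contact and s is other contact-dependent supply. If the variant abolishes t and spares s, her estimate equals 1 − (Nvariant/Nwild) × s/(t + s). This gives the desired t/(t + s) only when tethering is unchanged. Weaker tethering inflates it, and equal recruitment demonstrates binding to just one membrane. She should therefore titrate both purified proteins, comparing liposome capture by membrane-coated beads against a no-protein control. Unless capture matches below saturation, the share remains undetermined.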